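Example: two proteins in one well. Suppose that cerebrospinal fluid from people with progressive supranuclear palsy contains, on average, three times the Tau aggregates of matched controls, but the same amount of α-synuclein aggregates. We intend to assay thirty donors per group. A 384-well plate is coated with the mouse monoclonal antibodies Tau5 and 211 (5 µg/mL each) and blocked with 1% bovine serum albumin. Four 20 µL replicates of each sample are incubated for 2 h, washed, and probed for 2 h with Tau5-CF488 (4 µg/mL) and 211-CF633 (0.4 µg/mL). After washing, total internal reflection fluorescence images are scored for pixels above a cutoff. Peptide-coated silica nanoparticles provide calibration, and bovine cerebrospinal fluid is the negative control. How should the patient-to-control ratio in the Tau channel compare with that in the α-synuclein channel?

Capturing and detecting with the same clone requires at least two copies of an epitope, so each channel reports aggregates of its own protein and largely ignores monomers.

Human anti-mouse antibodies could also bridge capture and probe. However, cerebrospinal fluid contains several hundredfold less IgG than serum, only a minority of donors have appreciable anti-mouse activity, and there is no reason for them to cluster in the patient group. They are unlikely to shift either group's average appreciably.

After background subtraction and calibration, the patient-to-control ratio should be about three in the Tau channel and about one in the α-synuclein channel, allowing for donor variation.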